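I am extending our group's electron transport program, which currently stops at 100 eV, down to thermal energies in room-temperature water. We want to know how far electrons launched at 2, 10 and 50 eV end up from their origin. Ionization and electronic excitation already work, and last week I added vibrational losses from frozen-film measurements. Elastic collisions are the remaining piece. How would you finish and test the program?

Most people would borrow the elastic values from the same ice films and scatter isotropically. In liquid water, that scrambles direction too slowly, and distances can come out severalfold too long, chiefly below 20 eV. A multiplier tuned at 10 eV would leave other energies wrong.

Start instead with elastic mean free paths from liquid microjets and ab initio calculations, together with their own angular tables. The cross section is 1/(nλ_el), where n is 33.4 nm⁻³. At every energy, integrate (dσ/dΩ)sin θ into a normalized cumulative table and invert it for θ. Choose the azimuth uniformly. Make sure σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer value, roughly 3–10 times below σ_el.

Then hold your 2 eV result against photoinjection distances and your 10 eV result against the 7–8 nm root-mean-square separation from radiolysis. Multiply any Gaussian spur width by √3 first. Add a 500 eV run for a rough comparison with continuous-slowing-down ranges.

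Not every lab finds the same benefit, so let those tests decide whether it holds for your program.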